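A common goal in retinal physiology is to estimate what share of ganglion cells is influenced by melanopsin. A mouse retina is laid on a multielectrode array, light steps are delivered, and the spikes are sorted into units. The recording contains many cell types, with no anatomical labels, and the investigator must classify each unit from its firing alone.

Two complementary tests are needed. The conventional one, a response to 10 s of blue light under synaptic blockade, recovers only around a third of putative melanopsin cells. These are probably mainly M1 cells, whose photocurrents can drive spikes unaided.

Begin instead in drug-free medium. Interleave ten 10 s steps each of two spectra, equal for both cone opsins but unequal for melanopsin, allowing 80 s of darkness between steps. Both must transiently saturate rods, or rod signals may imitate melanopsin. Score a unit positive when the stronger melanopsin stimulus increases late or post-stimulus firing (p < 0.0025) without an equivalent effect at onset. Only then apply 80 µM DNQX and 130 µM DL-AP4, and test bright 460 nm steps against baseline at the same threshold.

**A pass on either test is sufficient.** The tests identify nearly separate populations, so neither can serve to confirm the other.

Assignments remain provisional, and types such as M5 may escape altogether. Because support across laboratories is mixed, investigators should repeat the protocol in melanopsin knockouts to establish their own error rate.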